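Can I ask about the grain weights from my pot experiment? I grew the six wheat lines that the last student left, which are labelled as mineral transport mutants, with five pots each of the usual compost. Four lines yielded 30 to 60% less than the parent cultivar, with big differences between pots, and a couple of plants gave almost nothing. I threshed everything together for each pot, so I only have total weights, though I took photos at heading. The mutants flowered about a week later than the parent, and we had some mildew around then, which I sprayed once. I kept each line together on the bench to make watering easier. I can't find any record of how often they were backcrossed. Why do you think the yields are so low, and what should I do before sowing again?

My best bet is background mutations. If these are EMS or TILLING lines with little backcrossing, each carries thousands of other mutations, and late flowering and low yield are typical. Next comes the growing setup, since grouping each line confounded genotype with position and watering, and later plants may have met mildew or heat at a more sensitive stage. The transport mutations could also reduce fertility or grain filling, but this experiment can't separate these causes. The nearly barren plants make me suspect poor seed set, which a little mildew rarely explains.

Start with what you have. Count and weigh the grains from each pot, and count ears in the photos to estimate grains per ear. Few ears suggest poor growth, light grains suggest disease or poor filling, and few grains in normal-sized ears suggest sterility. Check the photos for mildew and for trends along the bench too.

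Before sowing, ask your supervisor or the former student for the line identifiers, pedigrees and any wild-type sibling seed. Genotype several seedlings per line, because the labels may be wrong or the lines still segregating. Siblings without the mutation are your best control: if they yield just as badly, the background is to blame. If there are none, cross to the parent now and compare mutant and wild-type F2 plants, while continuing to at least two backcrosses for cleaner stocks.

For the repeat, use about eight pots per line, with one plant per 1 to 2 litre pot, in randomised blocks. Add controlled-release fertiliser with trace elements, aim for 20°C days and 15°C nights, and treat mildew at first sight. Sow extra parent pots a week later so that some flower alongside the mutants. Record flowering date, ear number, grains per spikelet and grain weight for each plant, and look at the ears before threshing. If florets are empty, stain pollen from late tillers and try the parent's pollen on a few ears to distinguish male from female failure.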